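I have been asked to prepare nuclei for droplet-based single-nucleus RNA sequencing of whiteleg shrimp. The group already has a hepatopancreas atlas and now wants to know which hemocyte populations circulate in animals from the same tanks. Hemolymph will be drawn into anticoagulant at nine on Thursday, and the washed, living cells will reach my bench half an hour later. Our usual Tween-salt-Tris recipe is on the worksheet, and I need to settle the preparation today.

Is there any reason to drop the Tween? I would drop it for frozen hepatopancreas, because freezing and thawing in buffer already frees those nuclei, and detergent can then ruin them. These hemocytes will arrive alive and will never have been frozen. Their plasma membranes will be intact, so something has to open them, and that is the detergent's job. I will use the usual buffer with about 0.03% Tween-20 on ice, then filter and wash. As always, I will check a stained aliquot for free, smooth nuclei before loading.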